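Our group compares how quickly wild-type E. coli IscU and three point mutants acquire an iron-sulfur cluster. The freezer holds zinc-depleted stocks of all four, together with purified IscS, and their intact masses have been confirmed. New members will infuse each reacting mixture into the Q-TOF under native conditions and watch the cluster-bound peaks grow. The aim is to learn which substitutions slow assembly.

Every rate measured by continuous infusion is a rate in the spray buffer. Standard ammonium acetate inhibits IscS-driven assembly, and sluggish sulfur delivery could make different mutants look alike.

1. Exchange both proteins into deoxygenated 200 mM ammonium formate, pH 8.0, because it is volatile and supports catalysis. Stay below 2 ppm oxygen to protect the clusters.
2. Mix 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, then start with 0.2 µM IscS. Extra enzyme produces obscuring +32 Da sulfur adducts.
3. Before spraying, monitor this mixture anaerobically at 456 nm beside one in 50 mM Tris, 150 mM NaCl, pH 8.0. Formate also inhibits somewhat, so divide its initial slope by the Tris slope to estimate the activity retained. Confirm that the mutants rank alike in both buffers.
4. Infuse a fresh mixture for 25–30 minutes, noting the dead time so that the clock starts at mixing.
5. Plot cluster-bound over total IscU signal and check it against the optical trace. Report comparisons within formate, since these rates are not physiological.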